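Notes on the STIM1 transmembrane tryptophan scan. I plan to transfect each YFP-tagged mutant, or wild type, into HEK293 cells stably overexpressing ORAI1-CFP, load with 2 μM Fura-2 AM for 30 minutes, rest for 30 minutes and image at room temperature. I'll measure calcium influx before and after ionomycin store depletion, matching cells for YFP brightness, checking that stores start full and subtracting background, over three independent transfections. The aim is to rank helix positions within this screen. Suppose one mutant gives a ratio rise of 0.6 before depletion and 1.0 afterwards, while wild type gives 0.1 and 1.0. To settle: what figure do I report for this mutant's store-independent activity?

The obvious figure is the rise before depletion as a fraction of the rise afterwards: 0.6/1.0, or 60%, against 10% for wild type. Since stores start full and YFP brightness is matched, partly emptied stores or heavier expression are unlikely to explain that gap.

What could undo it is that the Fura-2 ratio is not linear in calcium. It flattens at high concentrations, and ORAI1-overexpressing cells can give large responses. If the rise after depletion is compressed, 60% overstates the fraction of full influx. To spoil the ranking, though, compression would have to reorder mutants, for example because their maximal responses differ widely. Here mutant and wild type both reach 1.0 under the same loading and imaging conditions, so they share a denominator, and a higher ratio still means more calcium. Calibration could change the percentages, but 0.6 would remain well above 0.1. For ranking positions within this screen, the ratio is adequate.

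The simple reading holds. I'll calculate the fraction for each transfection and give the mean and spread across the three, with both raw rises alongside. For this mutant, I'll report store-independent activity as 60% of its store-depleted Fura-2 response, versus 10% for wild type, and class it as substantially but partially constitutively active.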